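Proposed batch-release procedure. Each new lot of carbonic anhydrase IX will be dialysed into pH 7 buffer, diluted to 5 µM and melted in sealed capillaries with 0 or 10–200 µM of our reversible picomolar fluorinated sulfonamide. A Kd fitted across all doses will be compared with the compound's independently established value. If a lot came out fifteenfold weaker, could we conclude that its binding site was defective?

Comments. This test attributes any discrepancy to the sample, yet relies on an exceptionally tight interaction obeying an equilibrium model during heating. Long-lived complexes may not comply. If added ligand stops adding stability, calculated affinity worsens with dose even in perfect material.

Your reference compound is in the range where Tm can plateau at 1:1, with sluggish dissociation the unproven explanation. Fitting these doses could by itself produce a fifteenfold discrepancy, so you might discard sound enzyme. Before failing a lot:

1. Assay its active concentration, and cover 0.5–2 equivalents finely alongside the existing doses.
2. Inspect the shape. Retain the full fit if Tm rises past saturation. If it halts at one equivalent, constrain the ligand-depletion model to the ligand-free Tm and first saturated point alone.
3. Check this empirical estimate under the weaker binding at pH 5, substituting the unfolding parameters for that condition.
4. Obtain both intrinsic Kd values by correcting for sulfonamide and zinc-water ionisation. Compare the lot with the reference only when these agree within roughly twofold. Otherwise, record the test as inconclusive.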